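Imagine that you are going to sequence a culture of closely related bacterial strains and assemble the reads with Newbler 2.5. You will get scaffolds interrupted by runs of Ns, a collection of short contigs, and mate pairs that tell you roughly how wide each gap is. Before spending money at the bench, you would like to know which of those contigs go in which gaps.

You will be tempted to treat this as a jigsaw, where every edge must fit exactly. Do that and you will throw away correct pieces. In these assemblies, one repeat contig often represents several places in the genome, yet its tip is right for only one. Probably the assembler piles the copies together and then carries on into one copy's surroundings.

So accept a strong local match. Give BLASTN the kilobase facing the gap on each side, search all the contigs, and examine whatever exceeds 95% identity with an E-value under 1e-10. Continue from those contigs until you are across. You may use a repeat more than once.

Now, what about a tip that disagrees? Search it by itself. If it turns up beside another copy, and reads anchored here don't back it, remove it and let the unique flank stand. Failing that, carry both routes forward for long-insert pairs or PCR to decide.

Write each overlap once, since stringing contigs together would double it. Then accept the fill when pairs cross both junctions and its length suits the gap.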